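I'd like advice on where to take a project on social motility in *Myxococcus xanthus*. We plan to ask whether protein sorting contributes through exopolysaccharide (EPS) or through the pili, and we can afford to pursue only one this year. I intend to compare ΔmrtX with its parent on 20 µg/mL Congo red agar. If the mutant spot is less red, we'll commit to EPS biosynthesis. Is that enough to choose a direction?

A red spot develops as cells multiply on the dye for days and make material that binds it. Anything that limits their growth can therefore change the picture. Congo red at 20–30 µg/mL limits ΔmrtX more than its parent, while calcofluor white and trypan blue reveal no EPS defect. Your rule could commit the year to EPS on the strength of dye sensitivity. A complemented strain wouldn't protect you, as it regains resistance to the dye.

I would make the choice this way.

1. Make soft plates (0.5% CTT, 0.5% agar) with trypan blue at 20 µg/mL, with calcofluor white at 50 µg/mL and without dye.
2. Apply 20 µL spots of the parent, ΔmrtX and an EPS-negative strain such as ΔpilA, all at 3 × 10^8 cells/mL. Give them five days at 33°C.
3. Verify that every strain grows similarly with and without each dye, since neither substitute has been shown to be safer. If growth suffers, try less dye, accepting that the contrast may fade.
4. Place the mutant relative to both controls, using color for trypan blue and ultraviolet fluorescence for calcofluor.
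5. Give Congo red a say only after a survival test. Put 10 µL of tenfold dilutions from replicate parent and mutant cultures on 1.5% agar CTT, with and without your 20 µg/mL dose. After five days at 33°C, calculate colonies on dye divided by colonies without it for each strain, and inspect colony size. Inhibition beyond replicate variation, or poor growth on the staining plates, disqualifies the stain. This test does not itself measure EPS.

Commit to EPS biosynthesis if well-grown mutant spots stain weakly and complementation restores the staining. If they stain normally, as I expect, record no detectable EPS defect. That wouldn't prove a role for pili, but of your two options, examine the pili first.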